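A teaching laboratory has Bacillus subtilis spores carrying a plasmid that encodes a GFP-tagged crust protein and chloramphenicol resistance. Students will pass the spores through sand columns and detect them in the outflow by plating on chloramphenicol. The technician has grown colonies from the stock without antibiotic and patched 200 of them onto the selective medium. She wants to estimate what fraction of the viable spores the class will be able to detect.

Each patched colony descends from a viable spore and either resists the drug or does not. With k resistant colonies among n, the count is binomial, giving r = k/n and standard error sqrt(r(1 − r)/n). Use an exact binomial interval if nearly all are resistant.

Detection by fluorescence would additionally require expression, maturation and surface assembly, and plasmid fusions can leave many resistant spores dark. That would call for direct microscopy and preferably chromosomal integration. These students detect resistance itself, however, so r is the appropriate estimate, and the technician can use it.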